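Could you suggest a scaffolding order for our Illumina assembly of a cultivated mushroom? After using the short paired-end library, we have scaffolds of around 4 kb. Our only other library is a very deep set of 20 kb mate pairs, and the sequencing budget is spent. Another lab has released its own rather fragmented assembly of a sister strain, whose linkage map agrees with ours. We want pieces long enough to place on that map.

Use the sister strain before the mate pairs. Jumps five times your scaffold length pass over neighbors, so even deep coverage can yield interwoven chains that count each other's sequence as gaps.

Align the two assemblies and chain the hits into unique anchors. Join your scaffolds where they fall consecutively on one sister scaffold, with two pieces of support per join. Its fragmentation is tolerable wherever its breaks differ from yours. Take order, orientation and rough spacing, but no bases. Then add the mate pairs, and check that total span stays near the expected genome size.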